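The blue light-gathering antennae of cyanobacteria sit loosely on their photosynthetic membranes. When EDTA is used to remove part of ATP synthase and speed electron flow, antennae come away too. In dim light, the benefit therefore looks smaller than it is. In general, a reagent chosen to remove one component also takes its poorly secured neighbours.

**Worked case**

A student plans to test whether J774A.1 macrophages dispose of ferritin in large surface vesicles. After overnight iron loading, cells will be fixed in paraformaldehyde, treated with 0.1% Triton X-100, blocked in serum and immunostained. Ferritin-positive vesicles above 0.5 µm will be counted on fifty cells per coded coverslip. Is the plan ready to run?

The measured structures lie on the outside of a specimen that is about to be partly dissolved, where they are liable to go first. Triton corresponds to EDTA, and the vesicles to the antennae. Their removal would make a real disposal route look negligible. Antennae can be added back, but vesicles cannot be returned to their parent cells, so this loss must be limited beforehand.

The permeabilization needs rewriting, because fixed vesicles come off at only 0.01% SDS plus 0.004% Triton. Combine 150 µL of 0.1% SDS, 60 µL of 0.1% Triton and 9.79 mL of PBS, giving 0.0015% and 0.0006% respectively. Apply for 8 minutes at room temperature, wash once with care, and stain without further detergent. Roughly half the vesicles may nevertheless disappear, so state that the counts underestimate the original number.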